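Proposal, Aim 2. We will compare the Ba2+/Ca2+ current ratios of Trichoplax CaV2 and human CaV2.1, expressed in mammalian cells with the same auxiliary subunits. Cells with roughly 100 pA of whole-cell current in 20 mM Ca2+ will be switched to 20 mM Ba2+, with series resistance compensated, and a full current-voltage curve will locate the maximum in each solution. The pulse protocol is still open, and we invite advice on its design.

Review. Most readers will ask about voltage error as the current grows in Ba2+, but starting near 100 pA with compensation keeps that small. My concern is that each half of the ratio is assembled from many stimuli delivered to one cell. If a response fades with use under just one of two conditions, their ratio comes to depend on how many readings were taken, and dividing cancels none of the loss.

For reasons still unknown, Trichoplax CaV2 has this asymmetry. Its Ca2+ currents hold steady at 30 s intervals, whereas its Ba2+ currents dwindle from pulse to pulse despite rests of up to 60 s at -100 mV. Plain steps would give a distorted Ba2+ curve and an unstable ratio. Although one could not guess it from the decay, the ratio at a fixed +10 mV step also starts high, at around four, which could suggest a striking difference from the human channel.

The protocol should therefore place 50 ms at -200 mV immediately before every test step, as this halts the decline. Hold at -100 mV, go straight from the prepulse to a 200 ms test, and cover -50 to +80 mV with 30 s between sweeps. Validate it by repeating a +10 mV step with and without the prepulse in each ion. The Ba2+ series should level out and the Ca2+ series should be unaffected. Expect a ratio near 1.5, close to the human value, and specify the identical prepulse for both ions and both channels.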